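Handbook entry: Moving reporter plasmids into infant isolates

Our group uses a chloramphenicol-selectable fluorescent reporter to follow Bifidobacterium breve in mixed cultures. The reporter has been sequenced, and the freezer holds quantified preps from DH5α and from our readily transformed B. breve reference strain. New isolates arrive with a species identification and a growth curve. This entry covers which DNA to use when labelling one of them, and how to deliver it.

1. **Choose the production host first.** If a restriction-deficient derivative of this exact isolate exists with its methylation intact, make the plasmid there and transform the wild type. Matching can improve yield by two to three orders of magnitude without altering the recipient's chromosome.

2. **Otherwise, retransform the verified reporter into dam⁻ dcm⁻ E. coli and purify it.** DH5α adds its own methylation.

3. **Leave the reference-strain prep in the freezer unless methylome data or step 7 support it.** Members of one species carry different restriction–modification systems. Foreign methylation can perform worse than none, probably because it supplies targets for methylation-dependent nucleases while leaving other sites unprotected. The size and frequency of this penalty are uncertain.

4. **Prepare cells.** Grow them anaerobically in MRS with cysteine and 0.2 M sucrose to OD600 0.3–0.4. Chill, wash twice in cold 10% glycerol to remove salts, and concentrate 75-fold.

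5. **Deliver the DNA.** Ice 100 µL of cells for 15 minutes with 0.5–1.5 µg of unmethylated plasmid, or 250 ng of matched plasmid. Pulse for about 5 ms in a 1 mm cuvette. Start at 1.5 kV and tune, because strains differ.

6. **Allow resistance to develop.** Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C. Select for two to three days on 10 µg/mL chloramphenicol, if suitable for the isolate.

7. **Test candidate donors in the isolate itself.** Use one cell batch, equal DNA amounts and triplicates, with unmethylated and no-DNA controls. Efficiency is colonies ÷ (µg used × fraction plated). Accept only donors that beat unmethylated DNA, since success in a restriction-deficient recipient says little.

8. **Troubleshoot low yields.** Remove recognition sites from the reporter, or build a donor by placing early stop codons in the isolate's restriction endonuclease genes. Keep the methyltransferase and specificity genes so protection survives. Only knockouts of enzymes with sites on the plasmid help. Changing hosts matters less without active restriction and cannot fix an incompatible replicon.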